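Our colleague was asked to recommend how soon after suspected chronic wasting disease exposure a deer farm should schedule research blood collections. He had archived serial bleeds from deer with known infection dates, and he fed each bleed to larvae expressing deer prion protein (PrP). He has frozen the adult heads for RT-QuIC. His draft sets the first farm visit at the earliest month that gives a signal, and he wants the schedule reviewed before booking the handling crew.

The usual approach dates the onset of detection from the first seeding-positive flies, but with blood that signal may never come. Infected brain causes both seeding and illness in PrP flies, whereas infected blood speeds climbing loss and death without detectable seeding. He could wrongly conclude that no visit is worth making.

The schedule needs a new run with living flies. Feed each bleed to PrP and non-PrP larvae sharing a driver. Include buffer, known infected blood and uninfected blood, matching anticoagulant, fraction and storage. Repeatedly test three vials of 15 age-matched, mated females per condition, and regress each vial's climbing index on age. Count a bleed as presumptively positive when PrP flies decline significantly faster than with uninfected blood and non-PrP flies do not. Use survival as supporting evidence, and give negative fly RT-QuIC no veto.

He can then base the visits on when those calls appear. Detection may be possible from about three months after infection, but early effects are weaker and few donors have been examined. He should therefore book later collections too, and never treat an early non-detection as clearance.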